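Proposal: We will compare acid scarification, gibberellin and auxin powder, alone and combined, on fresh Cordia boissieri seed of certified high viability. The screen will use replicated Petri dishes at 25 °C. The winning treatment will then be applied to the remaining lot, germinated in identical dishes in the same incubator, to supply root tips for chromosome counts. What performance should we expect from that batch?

Review: Dead embryos are the usual worry with stony seed, but the viability certificate answers that.

More interesting is that unlike treatments are ranked under one condition, which rewards those best suited to it. In mass spectrometry, for instance, a default collision energy makes some peptides look faint because they need a much gentler one. Such a ranking misleads when the eventual working conditions differ from the test. With this species, gibberellin alone can lead in dishes and fail in watered soil, where a combination containing apparently useless steps succeeds, possibly because of leaching.

Here, however, the setting never changes. The root tips will come from the same lot, dishes and incubator used for screening, so suitability for a dish is exactly what we want. Expect germination close to the winner's screening value, allowing for sampling error. Run the screen as proposed and adopt its winner.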